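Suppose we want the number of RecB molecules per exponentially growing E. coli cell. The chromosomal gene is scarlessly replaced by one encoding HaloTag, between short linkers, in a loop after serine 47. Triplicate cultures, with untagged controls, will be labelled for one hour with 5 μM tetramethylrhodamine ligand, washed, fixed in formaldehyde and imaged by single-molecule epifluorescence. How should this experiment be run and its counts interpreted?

We are counting spots in a tagged strain and calling them RecB molecules in a normal cell, so let's see what separates the two.

First, could the insertion cripple RecB? To distort the count, it would have to alter the protein's stability or the cell's size and growth appreciably. But HaloTag folds as its own domain, short linkers let a loop accommodate it, and the native promoter, translation start and operon are retained. The C-terminal nuclease domain also stays free. Serious damage seems unlikely, and it would be conspicuous, because cells lacking RecB function have poor viability and are very sensitive to DNA breaks.

Second, what does the untagged control actually cancel? It shares the fusion strain's autofluorescence, envelope and nonspecific dye retention, so it measures false spots fairly. It cannot reveal missed molecules, whether unlabelled, bleached or overlapping. However, an hour at 5 μM is generous for a permeant, covalent ligand and so scarce a target. With only a handful of molecules per cell, overlap should also be modest. We would need to miss about half to change the picture, and losses of roughly 10–30% are more plausible.

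Third, cells could keep growing during the washes, dividing their labelled RecB among daughters while making unlabelled protein. A doubling would halve the count, but a few quick spins should cost much less.

So we can run it as planned. We keep cultures exponential throughout labelling, wash thoroughly but quickly, and fix promptly. We confirm that growth, cell length and UV or nalidixic acid resistance match the parent, and that counts plateau with more ligand. We focus in brightfield, image the full cell depth, set the detection threshold on untagged cells and check for single-step bleaching. We should expect roughly five spots per cell, with more in longer cells. The background-corrected mean is a credible, slightly low estimate of RecB copy number.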